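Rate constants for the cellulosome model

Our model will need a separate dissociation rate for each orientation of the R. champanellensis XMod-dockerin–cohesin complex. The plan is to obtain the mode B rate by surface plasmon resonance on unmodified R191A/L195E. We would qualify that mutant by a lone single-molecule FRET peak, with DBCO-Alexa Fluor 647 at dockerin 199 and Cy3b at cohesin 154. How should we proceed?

1. Prepare the mutant labeled and unlabeled. The acceptor label suppresses mode A, which dominates this mutant's dye-free pulling, so your rate could mix both orientations.
2. Pull both at 400 nm/s with site-specific tethers, approximating the kinetics buffer and binding time. One readout isolates the label's effect.
3. Require ddFLN4 marker unfolding on each partner, to select genuine complexes.
4. Count high-force ruptures and low-force ruptures following XMod unfolding, because both represent mode A.
5. Assign the rate to mode B only if unlabeled mutant lacks mode A while wild type displays it.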